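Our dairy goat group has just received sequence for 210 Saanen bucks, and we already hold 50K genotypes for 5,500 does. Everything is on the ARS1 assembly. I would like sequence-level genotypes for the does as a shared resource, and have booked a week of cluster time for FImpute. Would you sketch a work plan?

Spend the first morning finding places where sequence variants are abundant and chip markers scarce. Standard filters let them through, yet just one can bring down a chromosome's run. Coordinates from sheep will not transfer to goats, so you need your own list.

Tabulate variants and markers in consecutive 1-Mb bins. Mark bins with few markers relative to their chromosome's median, giving priority to those with surplus variants. No cutoff has been established, and some marked bins will be harmless.

Launch the jobs with those bins included. If a chromosome dies, remove its worst marked block from the buck genotypes, doe genotypes and map, renumber the indices, and resubmit before requesting more memory.

Next, divide the bucks into five sets. Leave each out of the reference in turn, reduce it to chip markers, and impute it. Plot the mean correlation with the real genotypes for every bin, since chromosome averages conceal bad stretches.

Release the resource with a file labelling bins below about 0.7 as unreliable and removed blocks as untested.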